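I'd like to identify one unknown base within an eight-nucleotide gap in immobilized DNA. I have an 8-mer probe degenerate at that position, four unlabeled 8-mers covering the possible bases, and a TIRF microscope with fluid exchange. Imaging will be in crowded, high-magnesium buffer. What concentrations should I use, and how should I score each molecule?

Your answer will come from how strongly a rival suppresses a transient signal. Suppression can involve both preventing visits and curtailing them, the latter probably through displacement. Scoring only arrivals would discard whatever contrast lies in duration, and could blur the difference between right and wrong competitors.

Even without a toehold, a matched oligo at 100–600 nM can markedly shorten probe dwell. This hasn't held in every lab, so begin on known targets, measuring dwell and total binding across 0–600 nM of matched and single-mismatch competitors. Start with 100–200 nM probe and threefold excess competitor, then adjust for the best contrast. For unknowns, apply all four competitors in turn and score localizations per molecule, which capture frequency and dwell together. Exclude poorly sampled molecules, and call the base complementary to the competitor giving the fewest localizations.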